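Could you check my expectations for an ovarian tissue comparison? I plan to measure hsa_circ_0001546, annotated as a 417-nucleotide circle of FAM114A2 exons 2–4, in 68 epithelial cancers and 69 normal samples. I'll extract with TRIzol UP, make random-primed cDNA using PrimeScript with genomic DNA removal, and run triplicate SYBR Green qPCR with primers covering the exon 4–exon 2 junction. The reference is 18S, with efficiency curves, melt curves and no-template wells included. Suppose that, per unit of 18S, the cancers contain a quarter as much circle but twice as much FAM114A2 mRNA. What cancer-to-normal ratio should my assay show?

Back-splicing joins the end of exon 4 to the start of exon 2, creating a sequence that ordinary FAM114A2 mRNA lacks. Primers that amplify across this junction face each other on the circle but point away from each other on the linear transcript, so only the circle amplifies exponentially. Random priming copies it without needing a poly(A) tail.

Your assay should therefore show a cancer-to-normal ratio of about 0.25. With efficiencies near 100%, that is a ΔΔCt of +2, meaning the circle crosses threshold two cycles later in the cancers after normalization to 18S.

The doubled mRNA remains in the sample because there is no RNase R step, but it could only pull the ratio upward through substantial mispriming or template switching during reverse transcription. Misprimed products would usually show in your melt curves, and switching that recreates this exact junction should be far too rare to rival a readily detectable circle. You would see the twofold mRNA increase only with a separate primer pair in exons outside the circle.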